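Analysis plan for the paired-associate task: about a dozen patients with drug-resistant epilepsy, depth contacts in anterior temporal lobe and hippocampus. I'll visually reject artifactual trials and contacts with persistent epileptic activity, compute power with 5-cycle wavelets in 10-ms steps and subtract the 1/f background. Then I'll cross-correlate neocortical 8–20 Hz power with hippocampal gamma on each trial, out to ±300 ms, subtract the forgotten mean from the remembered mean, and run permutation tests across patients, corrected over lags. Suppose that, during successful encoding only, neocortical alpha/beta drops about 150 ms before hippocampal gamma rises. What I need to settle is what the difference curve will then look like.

I will define positive lag as neocortex leading, so each point correlates alpha/beta power at one time with hippocampal gamma that much later. On remembered trials, below-average alpha/beta is followed by above-average gamma, which gives a negative correlation strongest near +150 ms. Forgotten trials lack this relationship, so subtracting their mean preserves the negative deflection and removes structure common to both conditions.

Could the wavelets blur away a delay this short? A 5-cycle wavelet has a temporal standard deviation of roughly 100 ms at 8 Hz and 40 ms at 20 Hz, and less still for gamma. That is enough to broaden the feature and let its shoulder reach zero lag. However, the smoothing is symmetric in time, so it should not appreciably move the minimum or reverse which region leads. The ±300 ms window contains the minimum, although the outer shoulder may not fully return to baseline.

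Neighbouring 10-ms lags will be strongly correlated, so any significant result should appear as a run of lags, whose edges I will not treat as precise timings. Whether it reaches significance in a dozen patients depends on its size and consistency.

The remembered-minus-forgotten curve should show a broad negative trough centred near 150 ms on the neocortex-leading side, fading towards zero on the hippocampus-leading side.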